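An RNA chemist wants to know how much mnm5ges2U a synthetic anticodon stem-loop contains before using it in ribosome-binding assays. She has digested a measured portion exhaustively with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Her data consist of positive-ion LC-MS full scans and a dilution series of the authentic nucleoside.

Each residue can emerge free, in a dinucleotide, or as an unidentified product 154 Da heavier than the nucleoside. Cleaving the dinucleotide apparently also makes that product, so exhaustive digestion need not give full recovery. It follows that content = Σ(area/response factor) over m/z 440.221, 746.247 and about 594.2. Seek the last within ±0.2 throughout the chromatogram, confirming it by base fragments and an enzyme-only blank. Its yield is not established. Assuming equal responses makes the sum semiquantitative, and if the extra forms are substantial, the nucleoside alone gives a lower bound.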